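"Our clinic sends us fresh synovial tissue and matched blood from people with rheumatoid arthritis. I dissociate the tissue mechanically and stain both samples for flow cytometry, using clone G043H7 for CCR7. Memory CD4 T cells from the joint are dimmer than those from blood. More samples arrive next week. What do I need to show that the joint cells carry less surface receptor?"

First exclude interference from joint chemokines. Bound CCL19 can hide mouse CCR7 from clone 4B12, although findings vary and your human clone needs its own test.

Load blood cells with CCL19 on ice. If staining holds, stripping is unnecessary. If it falls, stain both sample types after paired mock and acid washes. Use ice-cold 0.2 M acetic acid with 0.5 M NaCl, neutralize at once and wash twice. Pilot 15–60 seconds for recovery without damage. Joint cells brightening to match washed blood cells would suggest that their receptors were present but occupied.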